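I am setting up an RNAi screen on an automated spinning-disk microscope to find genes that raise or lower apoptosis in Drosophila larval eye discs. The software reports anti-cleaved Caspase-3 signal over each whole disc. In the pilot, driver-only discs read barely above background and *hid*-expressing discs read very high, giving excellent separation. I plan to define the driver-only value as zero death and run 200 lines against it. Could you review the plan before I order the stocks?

Run one more pilot, staining your driver-only discs for cleaved Dcp-1, before you define that baseline. Your separation shows that the assay recognizes massive induced death. Caspase-3 antibody can do that while missing normal apoptosis, whichever microscope collects the light. If your zero contains unseen death, lines that suppress it will look just like controls.

1. Put sibling control discs in separate wells for Caspase-3 and anti-cleaved Dcp-1 (Cell Signaling, Asp216), since both antibodies are raised in rabbit. Try Dcp-1 at 1:200 first. Retain the *hid* discs as a check on the staining procedure.
2. Add a phalloidin channel and record full z-stacks. Inspect them yourself for labeled progenitors in a stripe directly anterior to the morphogenetic furrow. This pattern is not firmly established, and its detection varies among labs without a known cause, so do not build the screen around it until you have seen it.
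3. Replace the whole-disc mask with one covering the eye field anterior to the furrow on a maximum projection. The present mask would swamp a thin stripe with unlabeled tissue.
4. Lock the exposure, laser power and a threshold that captures stained cells.
5. Have the software return Dcp-1-positive pixels in the mask divided by total mask pixels for every disc. Treat this as an area index rather than a rate.
6. If controls show labeling, use *optix*-GAL4 to knock down *reaper*, *hid* and *grim* simultaneously. An index that falls close to zero supports specificity and supplies a control for reduced death.

With a reproducible, specific baseline, you can screen in both directions using Dcp-1, recording the marker, signal location and index. If controls stay nearly dark with both antibodies, the staining may still have worked and cells may still be dying. Record that neither marker detected much apoptosis, and limit the screen to increases. Caspase-3 remains suitable for finding large ones.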